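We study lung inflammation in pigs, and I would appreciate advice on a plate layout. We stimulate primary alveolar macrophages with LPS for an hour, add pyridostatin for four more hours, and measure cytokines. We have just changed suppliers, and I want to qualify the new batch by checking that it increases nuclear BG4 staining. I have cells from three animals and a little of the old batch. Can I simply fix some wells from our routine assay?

Set up separate, unstimulated wells for the batch test. Your routine puts LPS on the cells first, which can prevent pyridostatin from raising BG4 staining at all. You could end up rejecting good material. Adding the two together is no remedy, as the signal can stay flat even when cytokine induction is blocked.

For each animal, prepare vehicle, old-batch and new-batch wells, all free of LPS. Treat for four hours at your working concentration, provided that the cells survive it when LPS is also present. Stain and image the wells together, average the per-nucleus intensities, and express each batch relative to that animal's vehicle. New-batch values above one in all three animals support activity, and the old batch shows what size of response to expect. If neither batch responds, investigate the staining and dose before blaming the supplier.

My caution comes from one mouse macrophage line, and pig cells may differ. Add an LPS-plus-vehicle well and a well on your routine schedule to find out, but keep them out of the acceptance decision.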